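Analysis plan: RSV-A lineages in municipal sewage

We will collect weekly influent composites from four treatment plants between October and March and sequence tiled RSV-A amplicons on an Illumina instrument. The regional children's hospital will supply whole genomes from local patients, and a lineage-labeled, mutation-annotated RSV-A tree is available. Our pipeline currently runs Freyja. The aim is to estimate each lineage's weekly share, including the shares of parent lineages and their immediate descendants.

Rationale. Freyja represents each lineage by one root barcode. In SARS-CoV-2, this shifts abundance between close relatives even at good depth, probably because circulating genomes depart from their root and carry some of a neighbor's mutations. WEPP instead fits individual genomes, or haplotypes, selected from a tree. It is accurate on simulated RSV-A and may outperform barcodes here.

Benchmark. We will first update the tree to cover the sampling season, since neither tool can report a lineage missing from it. We will withhold the hospital genomes from the tree, mix neighboring lineages computationally in known proportions, and simulate reads at our usual depth and quality. Each mixture will go through plain Freyja, Freyja with lineages below 0.5% pruned and the rest refitted, and WEPP.

WEPP will start from its defaults:

1. Mask bases below Phred 20 and alleles below 0.5%.
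2. Place reads on the tree by parsimony and greedily select up to 300 haplotypes.
3. Add at most 50 neighbors per haplotype, giving about 5,000 candidates.
4. Find the proportions that minimize the depth-weighted absolute differences between observed and predicted allele frequencies.
5. Merge haplotypes below 0.5% into their nearest candidate, rarest first, and refit.
6. Add up to 500 neighbors within two mutations of each survivor. Repeat fitting, merging and expansion until stable, for at most ten rounds.
7. Sum the final proportions by lineage.

Scoring. For each method, we will total the absolute differences between estimated and true lineage shares. We will also count missed parents and reported lineages that were never in the mixture.

Decision. The season's samples will go through the simplest method that recovers the mixtures accurately. We will keep plain Freyja if it suffices, add pruning and refitting if that closes the gap, and adopt WEPP only if it is clearly better than both.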